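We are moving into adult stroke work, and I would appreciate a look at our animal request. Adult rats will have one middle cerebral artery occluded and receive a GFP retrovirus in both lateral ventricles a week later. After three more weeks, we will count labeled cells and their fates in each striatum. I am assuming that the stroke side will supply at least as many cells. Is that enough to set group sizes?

Test that assumption first. Neonatal rats injected two days after hypoxia-ischemia have fewer labeled cells on the injured side, and your adults could too.

In a small pilot, calculate R, stroke-side over opposite-side labeled counts, in the subventricular zone 48 hours after injection and in the striatum at endpoint. An endpoint R around 1 or higher would make me drop the concern. If it is low, try 1/R times as much stroke-side tissue. Pair fate percentages with counts per matched section, since totals may differ. Request only the pilot animals for now.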